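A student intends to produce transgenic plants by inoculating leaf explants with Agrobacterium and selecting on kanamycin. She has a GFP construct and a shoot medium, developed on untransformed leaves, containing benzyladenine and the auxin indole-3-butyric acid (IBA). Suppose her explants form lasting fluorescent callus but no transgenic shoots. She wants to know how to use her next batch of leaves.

The medium was developed on tissue that faced neither inoculation nor selection.

Question 1. Why does that matter?

Answer. Success on such tissue doesn't guarantee transgenic shoots. In Podarok Magaracha grapevine, benzyladenine with IBA regenerates most untransformed leaf explants, yet gives only marker-positive callus after inoculation and kanamycin selection. Raising IBA fails, while substituting about 0.4 mg/L indole-3-acetic acid (IAA) yields occasional transgenic shoots. Adjusting only doses or infection can thus miss a working medium.

Question 2. What should she set up?

Answer. IAA's advantage is known for that cultivar, so in other material she should test it. She divides a single inoculated batch between her usual medium and one with 0.4 mg/L IAA replacing IBA. With selection and lighting matched, she compares independent fluorescent shoots per explant.

Question 3. Would thirty explants on each medium be enough?

Answer. No. She should expect a few percent at most to respond, so both groups could easily give nothing. She should begin with several hundred apiece and adjust from there.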